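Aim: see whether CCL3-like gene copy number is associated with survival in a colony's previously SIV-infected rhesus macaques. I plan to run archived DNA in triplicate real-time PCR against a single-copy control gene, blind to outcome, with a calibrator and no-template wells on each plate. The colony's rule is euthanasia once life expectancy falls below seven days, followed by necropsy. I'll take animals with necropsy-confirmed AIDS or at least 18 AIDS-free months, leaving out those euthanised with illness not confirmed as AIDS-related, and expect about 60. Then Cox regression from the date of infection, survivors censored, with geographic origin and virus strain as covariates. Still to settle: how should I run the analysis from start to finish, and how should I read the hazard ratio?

Start by listing every infected animal, because your exclusions depend on what happened after infection. Dropping those with unconfirmed illness could distort the association, but they would need to be fairly numerous and unusual in copy number for their survival time. If, as a rough illustration, you lose five against 40 confirmed events, sampling error of about 0.16 in the log hazard ratio per standard deviation will probably exceed the bias. Necropsy should identify most AIDS, and I see little reason for other illnesses to track copy number strongly. The 18-month rule similarly omits healthy animals with short follow-up, mainly inflating absolute early risk. Both are easily checked by restoring those animals as censored observations.

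The PCR has limited resolution at high copy number. Ten versus eleven copies is only 0.14 cycles, comparable to ordinary well-to-well noise. However, an error of roughly one copy against a likely within-origin spread of two or three would weaken the slope by only about 10 to 20%. Euthanasia timing matters even less, since seven days is trivial against survival of many months.

Your plan is sound. Confirm similar amplification efficiencies, calculate calibrated copy number and keep it continuous. Count time from infection to AIDS euthanasia or death, censoring survivors at their last assessment. Fit copy number with origin and strain, pooling rare strains sensibly because about 40 events support only around four terms. Check linearity and proportional hazards, stratifying by origin if needed. Then refit with the excluded animals censored, and again counting uncertain illnesses as events. Read the hazard ratio as the relative AIDS rate per extra copy among animals of the same origin and strain: 0.90 means 10% lower per copy, or about 41% lower across five. It shows association, and a wide interval spanning one would leave a modest effect open.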